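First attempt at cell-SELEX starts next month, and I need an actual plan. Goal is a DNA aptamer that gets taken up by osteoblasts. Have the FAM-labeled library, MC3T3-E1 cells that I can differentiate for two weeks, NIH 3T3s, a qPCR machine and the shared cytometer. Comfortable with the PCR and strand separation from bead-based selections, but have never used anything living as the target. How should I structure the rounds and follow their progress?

Plan on 8 to 12 rounds, recovering internalized DNA. Start staggered MC3T3-E1 differentiations now, confirming with alkaline phosphatase.

- Fold 1 to 2 nmol of library and apply for an hour at 37 °C in serum-free medium with magnesium, BSA and tRNA.
- Wash, detach with trypsin and collagenase, then DNase-treat and rewash, since matrix and dead cells trap DNA. Heat cells at 95 °C for ten minutes and amplify, choosing cycle numbers by qPCR.
- From round three, preclear on 3T3s, and taper toward 100 pmol and 20 minutes.
- Track recovery by qPCR each round. Every second round, compare FAM uptake against starting library on both lines, gating on live cells.

Sequence several rounds once enrichment plateaus, then confirm candidates by confocal with Cy5, since endosomal acidity dims FAM.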